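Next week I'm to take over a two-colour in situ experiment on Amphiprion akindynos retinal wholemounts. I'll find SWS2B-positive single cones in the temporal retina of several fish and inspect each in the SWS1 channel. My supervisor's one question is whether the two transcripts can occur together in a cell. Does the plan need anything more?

I'd want additional, unhybridized retinas if I were reporting cone densities, because hybridized wholemounts tend to give low values in this fish. But my question concerns the contents of cells that I can see. Cones that go uncounted elsewhere can't undo the presence of two transcripts in one cell, and assigning opsins to cones is what the technique is suited for. I'll go ahead with the double labelling, include the usual negative and single-probe controls, and score coexpression wherever both signals lie within the same cone.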